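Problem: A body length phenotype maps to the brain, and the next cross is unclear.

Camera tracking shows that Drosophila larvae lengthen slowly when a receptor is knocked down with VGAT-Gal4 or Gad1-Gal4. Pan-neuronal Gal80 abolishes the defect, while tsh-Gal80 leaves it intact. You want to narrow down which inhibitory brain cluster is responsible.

The telling detail is VGAT-Gal4 in a growth assay. Its common version labels larval insulin-producing cells (IPCs), which would pass both Gal80 tests. Gad1-Gal4 omits IPCs, and both patterns are only partly GABA-positive, so there may be no shared cluster to find. Whatever insulin readouts show, film Ilp2-Gal4 knockdowns. Also add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, verifying reporter loss in IPCs. Against matched controls, fully restored length implicates IPCs, partly restored length suggests multiple sites, and unchanged length directs you elsewhere.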